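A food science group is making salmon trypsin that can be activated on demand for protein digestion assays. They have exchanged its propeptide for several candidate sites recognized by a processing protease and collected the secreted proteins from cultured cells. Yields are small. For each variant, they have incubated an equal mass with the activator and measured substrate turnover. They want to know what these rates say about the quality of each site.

Start with what produces the signal. At saturating substrate, and neglecting background,

rate = m × f × c(t) × k,

where m is protein mass, f is the fraction capable of activation, c(t) is the share of that fraction correctly cut by time t, and k is the mature enzyme's specific activity.

Site quality concerns c(t), but dividing by mass leaves f × c(t) × k. A small f therefore imitates a bad site, as does a scaffold that presents the site poorly. Removing trypsinogen's acidic propeptide can reduce this product severalfold and lower yield too. Whether folding or presentation is responsible is unknown.

A cut at the exact mature N-terminus discards everything upstream, so the propeptide can be retained without changing k. The design follows: signal peptide, entire acidic propeptide, candidate site, and mature trypsin.

Compare sites in that scaffold, using time courses with and without activator in enterokinase-free buffer. The benefit is unestablished for salmon trypsin, so run the original versions alongside, recording yield and rate per milligram separately, before rejecting any site.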